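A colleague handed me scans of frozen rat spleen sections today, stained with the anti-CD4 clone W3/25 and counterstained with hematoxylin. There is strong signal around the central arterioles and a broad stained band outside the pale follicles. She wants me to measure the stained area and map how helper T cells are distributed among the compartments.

A quick area measurement would wrongly fill the marginal zone with helper T cells. In rats, unlike mice, most marginal zone B cells carry CD4 themselves, nearly half about as strongly as T cells, so raising my threshold won't separate them.

I'll provisionally assign the outer band mainly to those B cells, the periarteriolar signal to T cells, and any red pulp signal to macrophages and monocytes. The pale follicles fit. Before mapping, I'll request CD4 co-stains with IgM or HIS57 to verify the band, and with CD3 to identify T cells.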